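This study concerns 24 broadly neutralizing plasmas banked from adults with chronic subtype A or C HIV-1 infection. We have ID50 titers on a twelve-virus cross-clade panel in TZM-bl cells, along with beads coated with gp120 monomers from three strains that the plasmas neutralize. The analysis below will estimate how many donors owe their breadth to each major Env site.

1. We will adsorb each plasma for four rounds with each gp120 separately. Control ID50 divided by adsorbed ID50 must exceed two to count as depletion.

2. All 24 plasmas will be tested on single and double N332-supersite glycan knockouts, since neighboring glycans can compensate for one loss. We will require reduced titers in more than three backgrounds, ideally across subtypes. This step matters most. Up to about half of N332-dependent plasmas may resist adsorption, so testing only depleted samples would undercount them and inflate other categories.

3. Apex mutants at 160, 166, 169 and 171 will run alongside, followed by interface mutants for unexplained activity. Membrane-proximal and CD4-binding-site calls will require competition of neutralization by peptide and resurfaced core, respectively.

4. Assignments will rest on median titer loss and the fraction of viruses affected, with consistent knockout effects overriding failed adsorption. Mixed and undefined calls are allowed, and all remain provisional without isolated antibodies.

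5. Resistance to adsorption is not seen in every cohort, so we will report its frequency among our own N332-dependent plasmas.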